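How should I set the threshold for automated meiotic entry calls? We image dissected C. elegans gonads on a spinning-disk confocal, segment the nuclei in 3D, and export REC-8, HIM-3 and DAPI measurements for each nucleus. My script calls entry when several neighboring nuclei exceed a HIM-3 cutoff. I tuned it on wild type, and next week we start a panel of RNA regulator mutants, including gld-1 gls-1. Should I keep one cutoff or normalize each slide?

Either option could report a complete entry block in gld-1 gls-1 even if every gonad had entered meiosis. HIM-3 can be undetectable in that genotype although entry occurs, and no threshold recovers an absent signal. You need to change the stain and the decision rule.

1. Collect gonads roughly 24 hours past mid-L4 and label them with DAPI, anti-REC-8 and an antibody specific for phosphorylated SUN-1 (pSUN-1). Total SUN-1 would also label premeiotic nuclei. For unfamiliar genotypes in your panel, collect both pSUN-1 and HIM-3 data, on separate slides if channels are short.

2. Order the nuclei by distance from the distal tip. Measure nucleoplasmic REC-8, chromatin shape and pSUN-1 in a shell at the nuclear edge. Mask out chromatin for the REC-8 measurement, because meiotic chromosomes retain it.

3. Have the script locate a steep REC-8 decrease that coincides with the appearance of crescents.

4. Return "entered" when a group of nuclei beyond that point has envelope pSUN-1, whatever HIM-3 shows. Reject solitary bright nuclei, which could be dividing. Don't demand pachytene or gametes, since cells can start meiosis and then leave it.

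5. Return "not entered" only when nucleoplasmic REC-8 stays high from end to end and meiotic shapes and staining are both absent. If a boundary exists without marker signal, flag that genotype for an independent marker.

6. Include wild type for antibody performance, GLH-2 staining for penetration in the mutants, and gld-3 nos-3 for negative examples. Don't use gld-2 gld-1 as a negative, because most of its germ lines show some entry. Good controls cannot prove that a mutant makes your antigen, so inspect images for agreement among the readouts.

7. Export the positive fraction and marker set for each genotype. This measures entry alone, without establishing normal axes or finished meiosis.

The HIM-3 problem rests on one allele combination, and its cause is unknown. Your original stain remains fine wherever HIM-3, REC-8 and morphology agree.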